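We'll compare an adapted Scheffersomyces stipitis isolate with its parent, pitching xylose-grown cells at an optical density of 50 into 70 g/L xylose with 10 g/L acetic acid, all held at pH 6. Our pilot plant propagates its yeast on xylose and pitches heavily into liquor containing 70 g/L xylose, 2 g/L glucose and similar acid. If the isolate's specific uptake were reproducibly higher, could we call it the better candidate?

Most people would worry that pH drift changes the acid's toxicity between cultures, but you are holding pH constant.

A subtler question is whether ready-induced cells escape a hurdle present in production, since a test without the hurdle cannot reward clearing it. Where yeast first consumes plenty of glucose, it must then induce xylose metabolism under stress, and xylose starters can put strains in the wrong order.

Your plant, however, sends induced cells into liquor with very little glucose. The assay starts them in the same state, so the xylose-grown ranking is the relevant one.

Yes, you could call it the better candidate. Run the comparison as written, with equal aeration, and take the winner on to the usual trial in real liquor, recording volumetric rate and ethanol yield.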